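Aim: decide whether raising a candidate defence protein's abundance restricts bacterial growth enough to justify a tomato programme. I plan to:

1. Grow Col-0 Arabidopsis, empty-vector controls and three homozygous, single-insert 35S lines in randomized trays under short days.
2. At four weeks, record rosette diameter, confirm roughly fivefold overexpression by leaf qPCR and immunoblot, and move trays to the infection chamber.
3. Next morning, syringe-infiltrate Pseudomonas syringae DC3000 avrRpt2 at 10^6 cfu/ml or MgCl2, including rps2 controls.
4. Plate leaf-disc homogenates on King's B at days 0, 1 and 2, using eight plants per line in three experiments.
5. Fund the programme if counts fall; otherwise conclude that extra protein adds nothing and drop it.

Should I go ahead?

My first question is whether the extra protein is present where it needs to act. Three lines and empty-vector controls cover insertion effects, but abundance is measured only the day before infection. The counts depend on the next two days, when recognition of AvrRpt2 is reshaping transcription and protein turnover. Control plants may induce their own copy of this defence protein and close the fivefold gap. I also cannot assume that 35S output holds steady, and since findings vary among labs, these lines need checking. If the advantage disappears, I could drop a candidate whose extra abundance was never tested.

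I would go ahead, but split infiltrated leaves between plating and expression assays on each sampling day, with an extra harvest at 14 to 20 hours and matched mocks. Using qPCR and an immunoblot that detect both native and transgenic products, I would compare each infected line with infected Col-0, and accept a negative result only where overexpression persisted.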